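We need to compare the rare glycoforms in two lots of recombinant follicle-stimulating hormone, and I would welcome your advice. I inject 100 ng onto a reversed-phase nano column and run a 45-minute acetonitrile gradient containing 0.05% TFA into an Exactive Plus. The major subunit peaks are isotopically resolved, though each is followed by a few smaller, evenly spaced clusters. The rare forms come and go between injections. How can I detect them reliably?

The usual first attempt is to halve the TFA and apply maximum in-source CID. Less acid may give you a few times more signal, but neither change is likely to clear those trailing clusters. If their spacing multiplied by the charge is 113.993, they are TFA adducts, which steal intensity and obscure rare forms.

Start instead by switching on All Ion Fragmentation at 10 eV. The collision cell's gentlest setting can strip adducts that survive the source's harshest, and it can strengthen the bare protein signal severalfold.

Next, prepare fresh solvents with 0.05% difluoroacetic acid and no TFA, leaving the cell on. Adducts should become hard to find. If the subunits merge too much, return to TFA with the cell, since raising difluoroacetic acid to 0.1% can cost you weak glycoforms.

Inject each condition three times, and favor the one with the most non-overlapping isotope patterns above a fixed cutoff throughout. These expectations rest on limited experience, so verify each activation setting against an unactivated run, looking particularly for added 291.095 Da sialic acid losses.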